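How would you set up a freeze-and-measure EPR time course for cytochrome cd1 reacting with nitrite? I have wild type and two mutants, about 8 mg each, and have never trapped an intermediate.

I'd start with hand mixing and wild type, since 8 mg gives only about six 200 µL samples at 100 µM monomer. First choose times by stopped flow at a few micromolar, if available.

Reduce anaerobically with dithionite, then desalt to prevent repeated turnover. Add 1 mM nitrite at pH 7 and freeze in cold isopentane at roughly 10 seconds, 1 minute and 10 minutes, plus a nitrite-free control. Rehearse with buffer first.

Record at 10 to 15 K for ferric hemes and around 60 K for ferrous nitrosyl. Follow parallel samples optically, because ferric nitrosyl is EPR silent. Active-site mutants may accumulate nitrosyl much more slowly, so if their absorption spectra are still changing at 10 minutes, add a point at 60 to 90 minutes.

The earliest steps take milliseconds, so if everything finishes within 10 seconds, try 4 °C and pH 8, or spend the remainder on one or two rapid freeze-quench points.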